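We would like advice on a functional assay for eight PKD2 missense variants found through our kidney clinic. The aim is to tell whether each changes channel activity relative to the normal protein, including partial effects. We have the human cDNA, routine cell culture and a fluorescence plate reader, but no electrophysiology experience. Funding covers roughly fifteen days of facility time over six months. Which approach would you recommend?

I'd use two-electrode voltage clamp in Xenopus oocytes, through a facility that supplies cells and helps with recording. It is quick to learn and can resolve partial effects. Put your variants into the wild-type background and allow seven days for expression, because wild-type PKD2 looks silent after the usual two or three. This timing isn't widely established, so pilot it first. A plate reader calcium assay would be hard to interpret because PKD2 sits mostly in the ER and cilia and lacks a well-validated selective agonist.

1. Prepare constructs before using facility time. In an oocyte vector, make wild type, the eight variants and gain-of-function F604P as a positive control, all identically tagged and fully sequenced. Add D511V as a loss-of-function control, dominant-negative D643K, and ideally a benign variant.
2. Spend three days on training and a pilot. Inject about 90 ng of capped RNA (only 30 ng for F604P, as more can kill oocytes) and incubate at 18 °C, with spares for losses. On day seven, step from -100 to +80 mV in divalent-free sodium or potassium solution, since calcium and magnesium reduce the current. This solution also opens endogenous channels, and ageing cells can leak, so proceed only when wild-type current clearly exceeds same-age water controls and is suppressed by coinjecting D643K 1:1.
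3. Use nine days for comparisons, aiming for eight to ten oocytes per variant from each of three frogs. Record blind and normalise to the same day's wild type after subtracting background. Halved activity should be detectable, while a 20% change may need more batches.
4. Keep three days for repeats, and ask whether injections count against your allowance.
5. Measure total and surface protein by Western blot and biotinylation in your own lab, to separate poor delivery from impaired channel function.

The main limitation is that this measures heavily overexpressed channels outside their native membranes. A normal result does not establish that a variant is benign, because ciliary targeting goes untested.

If wild-type current stays too small, fall back on the F604P background and confirm important results in L677A/N681A, which opens the gate directly. Treat those results as provisional: F604P can mask effects on normal opening, particularly increased activity, and can even respond to polycystin-1 in the opposite direction from wild type. If that also fails, or you need native measurements, approach a lab that patches primary cilia with your two or three priority variants.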